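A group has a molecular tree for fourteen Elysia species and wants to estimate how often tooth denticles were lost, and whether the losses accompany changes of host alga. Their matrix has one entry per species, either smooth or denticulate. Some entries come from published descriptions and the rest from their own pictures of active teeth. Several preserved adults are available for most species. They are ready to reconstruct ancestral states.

Every inferred loss depends on entries of "smooth", so start with how those entries arise.

A radula is a sequence of teeth. Unused ones occupy the ascending limb, one is active, and older ones occupy the descending limb. If all were made alike and simply wore down, a fresh tooth would represent the animal. However, both states can occur in one radula without following age, and a descending tooth can be denticulate when the active tooth is smooth.

Suppose that d of N teeth bear denticles. One randomly chosen tooth misses them with probability (N − d)/N, even with perfect imaging, and can never reveal a mixture. Neighbouring teeth sample only one stretch, while light microscopy can overlook fine denticles. Clear denticles therefore establish presence, but absence requires broad coverage. False absences can become false evolutionary losses. The procedure follows from this.

1. Because position matters, mount each radula laterally, photograph it whole and number both limbs from the active tooth.
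2. Because denticles could be anywhere, inspect the entire edge of every accessible, fully formed tooth by scanning electron microscopy, including the whole descending limb. This step matters most.
3. Because an unseen edge proves nothing, score hidden, dirty or broken edges as unscorable. Score the others as denticulate or, after tilting, smooth. Record damage.
4. Because coverage differs, report denticulate teeth divided by scorable teeth, keeping both counts, for each limb and adult.
5. Because mixtures are results, code and illustrate them explicitly. Assign "smooth" only when neither limb shows denticles, and state coverage and resolution.
6. Treat smooth entries based on single teeth or light microscopy as unconfirmed. Reconstruct the history with those entries set to unknown, and see which losses remain.

Evidence for mixed radulae is limited, and their frequency and cause are unknown. Check several adults per species before linking any loss to diet.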